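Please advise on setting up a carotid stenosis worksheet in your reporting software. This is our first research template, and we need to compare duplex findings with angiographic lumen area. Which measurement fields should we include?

I'd build it around minimum residual lumen area and peak systolic velocity (PSV), with one record per artery per visit. The menus depend on your software, but these fields should suit any package:

- Identify each record by participant, side, examination dates, operator, scanner and angiographic modality.
- Record stenotic ICA PSV and end diastolic velocity, plus distal CCA PSV, in cm/s, with the Doppler angle and calculated ICA/CCA ratio.
- For each modality, enter minimum lumen area and normal distal ICA lumen area in mm², the corresponding diameters in mm, and the lesion's distance from the bifurcation.
- Enter total lesion length in mm for each modality, in diastole in the longest view, and calculate angiographic length divided by minimum area. In stenoses of at least 50%, longer lesions (from about 7 mm) tend to give higher velocities for the same area. This may not hold everywhere, so check whether the ratio predicts your velocities better than area alone.
- Add shadowing, image quality, contralateral stenosis, and flags for near-occlusion, occlusion and previous intervention.

Store raw measurements and let the template calculate percentage stenosis as 100 × (1 − minimum/reference). Label area and diameter percentages separately, because a 50% diameter reduction is a 75% area reduction in a circular lumen. Use the same distal reference for both modalities.

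Trace areas perpendicular to the vessel, bearing in mind that colour bleed overstates the duplex lumen. CTA gives area directly, whereas ordinary catheter angiography needs densitometry or, failing that, an elliptical estimate from two perpendicular views.

Keep readers blind to the other modality, include a "not measurable" option, and test the export on five cases before enrolling.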